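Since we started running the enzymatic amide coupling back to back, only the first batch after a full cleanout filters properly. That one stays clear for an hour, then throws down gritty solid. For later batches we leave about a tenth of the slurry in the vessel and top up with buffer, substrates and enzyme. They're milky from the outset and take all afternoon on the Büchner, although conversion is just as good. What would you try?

I'd stop leaving the slurry behind. It's probably seeding each batch with so many fines that the product never grows into grit. Drain fully and rinse with warm buffer or a solvent that dissolves the amide. Then let each batch supersaturate during that clear hour and nucleate by itself, since even pure seed can worsen filtration. Only if clean batches prove erratic, try adding 0.1 to 0.5% of the expected yield as gritty first-batch solid just before clouding normally starts, and compare filtration time and recovery with an unseeded control.

Spent enzyme could also be accumulating and blinding the paper. To check, run three small batches with no carryover, washed carryover solids, and clarified liquor alone. If the solids cause trouble, it's seeding, possibly of another crystal form. If the liquor does, suspect protein or byproducts.

To rescue milky batches, try two or three warming and slow cooling cycles of about 15 °C, or centrifuge them.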